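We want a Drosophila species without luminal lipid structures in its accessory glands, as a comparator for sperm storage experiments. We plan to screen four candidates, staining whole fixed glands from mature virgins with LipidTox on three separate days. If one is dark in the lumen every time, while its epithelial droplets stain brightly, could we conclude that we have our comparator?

Consider what lies between the thing you want to detect and the thing detecting it. If material is sealed away, a test can miss it with perfect consistency. Kidney stones containing live microbes can give sterile cultures after brief grinding, probably because the organisms never escape the fragments.

Your secretion is enclosed by the gland wall, which in some species keeps dye out. Bright epithelial droplets show only that dye arrived at that wall. You could end up comparing sperm storage between two species that both have the structures.

So the candidate's status would be unknown, even after three runs. Cut the epithelium of more glands, restain, and look near the opening, verifying that the secretion is still there. Treat a positive species likewise to check that cutting spares the structures. Then repeat with LysoTracker Deep Red, at 1:100 for an hour, and view living glands by differential interference contrast. Adopt the candidate only if both stains are negative in opened glands and no similar globules are visible.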